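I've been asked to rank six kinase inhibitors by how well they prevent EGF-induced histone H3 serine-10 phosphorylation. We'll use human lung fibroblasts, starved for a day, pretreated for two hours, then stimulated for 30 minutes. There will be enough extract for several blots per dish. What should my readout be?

I'd be equating recognition with quantity, which fails whenever part of the target is disguised. I remember that clumped proteins can test negative for a lipid anchor they possess, probably because it is tucked inside the clump.

My phosphate sits next to lysine 9, whose dimethylation defeats many H3S10ph antibodies. In these cells, the measurable EGF rise can occur solely on such tails. I might see nothing to inhibit and discard good compounds. Reports from other labs conflict, so I'll check with EGF and vehicle first.

I'll lead with an H3K9me2S10ph antibody, provided it recognizes the dual-mark peptide and ignores unmodified and singly modified ones. Conventional H3S10ph and total H3 will run beside it. Two hours of the MSK inhibitor SB747651A at 5 µM should prevent the increase. If the pilot behaves that way, I'll rank on the dual mark and report both.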